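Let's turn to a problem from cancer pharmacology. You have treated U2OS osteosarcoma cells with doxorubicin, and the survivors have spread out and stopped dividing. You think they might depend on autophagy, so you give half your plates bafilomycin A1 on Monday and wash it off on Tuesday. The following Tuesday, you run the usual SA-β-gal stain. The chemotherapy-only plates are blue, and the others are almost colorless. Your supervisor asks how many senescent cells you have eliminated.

You may have eliminated none. That stain reports an enzyme in the lysosome, the very organelle you drugged, and one day of bafilomycin can all but erase the color a full week later. The cells can still be sitting there, huge and full of p21. So please write this down: in such an experiment, SA-β-gal stays out of the definition of senescence. Even a five-marker panel fails if blue is mandatory. And don't appeal to bright LysoTracker, which can come back while the stain does not.

Here is how you run it again. Take untreated plates and both treatment groups at three times: before the inhibitor, when you wash, and at the end. Count every plate. Harvest the attached cells, fix them in 70% ethanol, and add propidium iodide with RNase. Collect at least ten thousand events, with DNA on a log scale. Throw out doublets, but keep your giant cells.

Next, find G1 in the untreated sample, line your histograms up on it, and give them all the same 2C, 4C, 8C and 16C gates. Divide the cells beyond 4C by all intact single cells. Then multiply by your plate count, and show both numbers. Why both? Bafilomycin holds back diploid regrowth, so the percentage can climb without a single extra polyploid cell.

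Now establish arrest. Feed parallel wells EdU for 24 hours and count the large, p21-positive cells that took up none. The untreated 95th percentiles make reasonable cutoffs for size and p21. If you see little polyploidy, lean on these images. Back them up with IL-8 and VEGF released per cell, and measure death, because IL-8 can rise with that too.

Be aware that this advice rests largely on one cell line at one dose. Test it by running the blue stain on the side. You want rough agreement with your score after chemotherapy alone, and you suspect interference if only the color vanishes after bafilomycin. Finally, keep some plates going, because giant cells sometimes produce dividing offspring.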